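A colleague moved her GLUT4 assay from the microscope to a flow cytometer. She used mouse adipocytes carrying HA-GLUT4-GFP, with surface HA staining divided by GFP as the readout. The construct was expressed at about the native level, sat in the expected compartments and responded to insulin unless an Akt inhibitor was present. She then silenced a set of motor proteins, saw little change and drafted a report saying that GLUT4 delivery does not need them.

Her data show only that the reporter was unaffected. A construct can pass all her checks yet largely miss the effects of gene depletion on endogenous GLUT4. Even native-level expression doubles total GLUT4, and changing instruments does not remove that concern. She should qualify the line as follows.

1. Transfect differentiated parental and reporter cells together with non-targeting siRNA and siRNAs against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45. Confirm comparable depletion. Akt1/2 and Tbc1d4 knockdowns are unreliable benchmarks.
2. Give zero, 0.5–1 nM or 100 nM insulin for 20 minutes in bicarbonate-buffered medium, since HEPES alone reduces sensitivity.
3. Stain parental cells with LM048 live, cold and without glucose, then fix. This antibody is conformation-sensitive and binds nonspecifically inside permeabilised cells. Expect roughly a fivefold insulin response, and check that GLUT4 knockdown lowers staining.
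4. Stain surface HA in reporter cells and endogenous surface transferrin receptor (TfR) in both lines. Examine total GLUT4 separately, because a ratio can hide protein loss.
5. For each line, cargo and dose, divide knockdown signal by non-targeting signal. Across knockdowns, fit reporter-line response = intercept + slope × parental response.

The fit decides the matter. A GLUT4 slope near one, with scatter consistent with replicate noise, supports the reporter. A flat GLUT4 slope alongside a TfR slope near one implicates the reporter, because the knockdowns are evidently working in both lines. Rescaling cannot rescue such poor agreement. If both slopes are flat, she should investigate transfection and noise.

Above all, she should retest the important motors on endogenous GLUT4 in parental cells before suggesting redundancy. Without a working antibody, she can use plasma membrane fractionation supported by glucose uptake. Direct evidence for this failure covers one construct in one cell model, and its cause is unresolved, so her own comparison matters.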